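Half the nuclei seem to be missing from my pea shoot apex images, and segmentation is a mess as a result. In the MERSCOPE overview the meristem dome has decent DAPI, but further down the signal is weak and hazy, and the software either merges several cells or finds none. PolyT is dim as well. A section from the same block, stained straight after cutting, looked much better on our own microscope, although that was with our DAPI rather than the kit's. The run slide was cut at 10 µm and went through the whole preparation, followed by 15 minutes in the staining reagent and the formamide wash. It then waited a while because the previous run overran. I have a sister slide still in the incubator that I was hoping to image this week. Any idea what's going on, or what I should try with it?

My best bet is weak staining through the gel, made worse by the wait. Dim DAPI and polyT together point to their shared staining step, and your fresh section suggests the block is fine. The dome's densely packed nuclei would stay visible longest.

- For understaining or fading, wash out the clearing solution thoroughly, then use fresh staining reagent for 30 minutes with rocking. Keep the formamide wash to the specified time and load promptly. If delayed, hold it in sample prep wash buffer in the dark, never in formamide.
- Autofluorescence or incomplete clearing is next, especially given the haze. Check the DAPI channel before staining, and bleach for another three hours if the lower tissue glows. If that haze persists, try another day or two with fresh clearing solution and proteinase K. Cloudiness by eye alone isn't a reason to digest again, since cell walls can keep a usable section from turning transparent.
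- Some absence is normal, because a 10 µm section often misses the nuclei of large vacuolated cells below the dome. Your fresh section shows how many to expect.

Check the sister slide on your own microscope before loading, ideally before thawing the cartridge. Crisp nuclei below the dome mean you can go ahead, even if the tissue is still visible. Faint nuclei on a dark background call for restaining, with your own DAPI added if needed, while bright haze calls for more bleaching or clearing as above, then restaining.

If transcript counts in the first run look healthy, try rescuing it with a retrained Cellpose model or transcript-based segmentation such as Baysor.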